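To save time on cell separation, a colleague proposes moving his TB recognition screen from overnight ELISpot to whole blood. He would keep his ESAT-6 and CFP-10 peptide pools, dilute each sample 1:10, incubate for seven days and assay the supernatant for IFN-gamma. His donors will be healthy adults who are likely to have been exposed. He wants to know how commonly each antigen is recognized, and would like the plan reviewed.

Carrying the same pools into a new assay is the usual approach, and it assumes that peptides can stand in for protein anywhere. They can in overnight PBMC ELISpot. After seven days in diluted whole blood, however, these pools leave most exposed donors with little or no IFN-gamma, while the recombinant proteins give substantial responses. He risks reporting that commonly recognized antigens are rarely recognized. Early peptide breakdown by blood proteases is one possible reason, but has not been shown to be the cause.

I recommend the following revision.

First, he should replace the pools with recombinant proteins at 5 µg/mL, in 1 mL cultures. This is the change that matters most. He can expect typical values in the hundreds or thousands of pg/mL, with responders two to three times as frequent.

Second, he should add an irrelevant protein produced in the same way and with a similar endotoxin level, because part of the gain could be nonspecific. Unexposed donors should supply his positivity thresholds.

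Third, he should verify the effect before screening, as it differs among laboratories. A few known responders and unexposed donors are enough. Their blood should receive pool, protein and irrelevant protein in parallel for seven days, and the pool should also be confirmed overnight. IFN-gamma from the irrelevant protein or the unexposed donors would suggest contamination or cross-reactivity, which he must clear up before relying on the proteins.

Fourth, he should keep comparisons between antigens within a single format, and never abandon one just because its peptides fail in week-long blood.

If he cannot obtain protein, he should stay with overnight PBMC ELISpot at 3 µg/mL per peptide. Otherwise, I support the move to whole blood, with protein as the stimulus unless his own check shows that the pools work at day 7.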